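**Choosing what the control receives**

When a control lacks an entire treatment, every incidental effect of that treatment is attributed to its specific action.

In flow cytometry, mast cells in older marrow cultures bind antibodies indiscriminately, probably through their granules. A control without the lineage antibodies misses this, and the cells are assigned to the wrong lineages. Matched antibodies against irrelevant targets reveal it.

In fly neurons, a gene-silencing RNA hairpin can activate the energy sensor AMPK without having any target, possibly by occupying the silencing machinery. Comparison with hairpin-free flies makes the rise look gene-specific.

Both controls remove the material along with its specificity.

**Worked case**

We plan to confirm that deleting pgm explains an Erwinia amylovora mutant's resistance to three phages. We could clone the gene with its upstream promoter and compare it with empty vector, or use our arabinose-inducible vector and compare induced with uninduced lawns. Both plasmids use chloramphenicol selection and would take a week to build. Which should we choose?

The second design withholds a whole substance, so it inherits the same weakness. Gene expression corresponds to target recognition, and the sugar's metabolic effects correspond to the incidental binding or signalling. The error would be false complementation. Unlike an antibody, however, the inducer can be dispensed with altogether.

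Choose the first design. Arabinose can restore phage infection to a pgm mutant that has no complementing gene. Its mechanism is unknown, and neither a pathway map nor a negative exopolysaccharide assay excludes it. Titer each phage on the wild type and both plasmid-carrying mutants on one medium. If the inducible vector must be used, test all three strains with and without 0.2% arabinose, and count only rescue exceeding that of the induced empty-vector mutant.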